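Cytokeratin staining is meant to count rare tumour cells in blood. Directly labelled antibodies find cells rich in this protein but miss most that have little. A check on a bright cell line therefore passes while the real count falls short.

Pressure gradients are used to test whether flow quiets the contractions of rat lymph vessels. A gradient sufficient for short segments rarely affects healthy long ones, probably because their resistance reduces shear. Both methods report nothing from real but weakly registering targets.

Exercise

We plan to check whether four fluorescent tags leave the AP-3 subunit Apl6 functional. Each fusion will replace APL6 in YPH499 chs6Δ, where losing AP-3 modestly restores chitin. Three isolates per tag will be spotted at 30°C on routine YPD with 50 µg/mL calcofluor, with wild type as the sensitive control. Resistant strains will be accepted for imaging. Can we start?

Solution

Not yet. Acceptance rests on seeing no response, although the control proves only that a large one is visible. A small response below the assay's threshold looks identical to none.

Wild type corresponds to the bright cell or short vessel, and a strain with a broken fusion to the dim cell or long vessel. Even complete loss of AP-3 can look fully resistant on these plates, so useless fusions could pass.

Avoid raising calcofluor to 100 µg/mL on YPD, which can inhibit trafficking mutants regardless of chitin gain. Move to synthetic complete medium with 50 µg/mL, where partial restoration can show, probably because cells make more chitin. Prevent precipitation by adding 100 mL of 0.7 M potassium phosphate, pH 7.0, to 900 mL of cooled medium before the dye. Include dye-free plates, and accept resistant fusions only if chs6Δ apl6Δ is visibly inhibited relative to chs6Δ in the same run.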